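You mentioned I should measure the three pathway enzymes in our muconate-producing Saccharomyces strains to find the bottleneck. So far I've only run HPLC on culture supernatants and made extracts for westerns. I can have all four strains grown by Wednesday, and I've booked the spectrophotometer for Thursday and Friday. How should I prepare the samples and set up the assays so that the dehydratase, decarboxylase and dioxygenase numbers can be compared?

Assay all three enzymes from the same fresh, native extract at 30 °C, and report nmol/min/mg protein. Stagger three cultures per strain so you can harvest and wash about 50 OD units during production on each assay day. Include the parent strain if possible. Bead-beat the fresh pellets cold in 0.5 mL of 50 mM HEPES, pH 7.5, without EDTA or protease inhibitors, then spin, desalt and assay promptly.

Roche cOmplete inhibitor, even EDTA-free, can nearly abolish catechol dioxygenase activity, creating a false bottleneck. Freezing extracts or keeping them overnight can also cost activity. Your enzyme may be less sensitive, so if you need inhibitors, first lyse a split pellet with and without them.

Use quartz cuvettes, starting with 10 to 50 µg protein per mL. For the dehydratase, follow protocatechuate formation at 290 nm with 1 mM dehydroshikimate and 5 mM magnesium chloride. For the decarboxylase, follow loss of 0.3 mM protocatechuate at 290 nm. For the dioxygenase, follow muconate formation at 260 nm with 0.1 mM catechol (about 16,800 per M per cm). Run standards and blanks without substrate, and check today that you have dehydroshikimate.

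Spend Thursday confirming that doubling the extract doubles each rate, then measure everything on Friday. Do the decarboxylase first, because its activity can fade quickly in air. Downstream products overlap its signal, so also quench timed samples for HPLC and sum catechol and muconate.

Extract rates show capacity rather than flux, so check them against your supernatants. Low decarboxylase activity with accumulated protocatechuate is the usual bottleneck. If extracts show none, feed protocatechuate to washed cells instead.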